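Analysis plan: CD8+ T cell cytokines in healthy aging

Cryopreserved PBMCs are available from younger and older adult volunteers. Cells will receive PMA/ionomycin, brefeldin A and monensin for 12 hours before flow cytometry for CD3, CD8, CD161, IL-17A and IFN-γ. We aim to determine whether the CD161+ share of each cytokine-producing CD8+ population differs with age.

CD161 will be stained after permeabilization. This stimulation depletes surface CD161, apparently through internalization, so conventional surface staining would underestimate both endpoints. Giving the antibody access to the cell interior restores at least some signal.

Samples will be processed as follows.

1. An unstimulated aliquot from every volunteer will undergo identical handling.
2. Cells will receive viability dye, followed by surface antibodies to CD3 and CD8.
3. They will be fixed and permeabilized with a Foxp3/transcription factor buffer set, then Fc-blocked.
4. Anti-CD161 clone DX12, anti-IL-17A and anti-IFN-γ will be applied together in permeabilization buffer for 30 minutes at 4°C. Any substitute clone or buffer will require validation.
5. Acquisition will follow two washes in permeabilization buffer.

Permeabilized fluorescence-minus-one controls will define gates, and an internal CD161-negative population will be inspected for nonspecific binding. For each cytokine, the endpoint compared between age groups will be the count of CD161+ cytokine-positive CD8+ T cells divided by the count of all CD8+ T cells positive for that cytokine.

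Because the size of the bias is poorly established, we will first split stimulated and unstimulated cells from a few volunteers between pre-fixation and post-permeabilization CD161 staining. Retention, defined as stimulated CD161+ frequency divided by unstimulated frequency, should lie closer to one with the latter. Unstimulated cells should give similar values either way. A lower value after permeabilization would suggest epitope damage, and a higher one would suggest background or an existing intracellular pool. Persistently low retention will prompt a review of cell death and a shorter stimulation.

Results will be described as combined surface and intracellular CD161. We will not claim complete recovery or equate this with pre-activation expression, since the stain cannot separate internalized protein from new protein held by transport inhibitors.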